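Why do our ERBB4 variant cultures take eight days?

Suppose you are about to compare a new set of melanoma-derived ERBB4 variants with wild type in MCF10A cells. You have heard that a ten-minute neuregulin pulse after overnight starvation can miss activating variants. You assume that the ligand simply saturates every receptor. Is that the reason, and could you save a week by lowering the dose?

The pulse does miss activating variants in these cells, and eight days without EGF reveals them. Nobody knows which feature is responsible, because duration, serum and ligand exposure all differ between the protocols. Saturation is a guess, as is the idea that long deprivation favours cells with active ERBB4. Use the procedure that is known to work.

1. Log any match from a pulse as "undetermined", since it may conceal a gain of function.
2. Use young, passage-matched lines, because wild-type expression fades over ten or more weeks in EGF medium.
3. Grow the variants, wild type and S303F for eight days in 10% serum without EGF, with and without 50 ng/mL neuregulin-1β. S303F shows whether the run worked.
4. Track growth in those media to see whether signalling has a consequence.
5. Blot for phospho-ERBB4, total ERBB4 and actin, and compare phospho/total with wild type to distinguish activation from abundance.
6. Repeat the run if S303F shows no increase. Otherwise, report the increases and log the remaining variants as "not detected in this model".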